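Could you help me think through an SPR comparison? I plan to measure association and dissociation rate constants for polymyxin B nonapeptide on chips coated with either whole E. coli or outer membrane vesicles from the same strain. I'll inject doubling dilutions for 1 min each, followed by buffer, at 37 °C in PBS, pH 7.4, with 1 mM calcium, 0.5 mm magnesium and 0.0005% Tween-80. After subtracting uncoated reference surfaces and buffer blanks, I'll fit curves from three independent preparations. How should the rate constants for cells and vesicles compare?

Standard SPR kinetics works best with a sparse, thin layer of purified receptor. It assumes that flow keeps the analyte concentration at the binding sites equal to that injected, and that released molecules escape. I doubt that either coating meets those conditions. A bacterium carries roughly a million or more closely packed LPS molecules, and vesicles have similar local packing. A small cationic peptide should bind such surfaces quickly, even with calcium and magnesium competing, and readily rebind after release.

To size this up, I compare capture with delivery. For a 1 kDa peptide, a typical flow cell has a transport coefficient of roughly 3 × 10^7 RU per molar per second. With an illustrative capacity of 100 RU, binding matches delivery at an association constant of only 3 × 10^5 per molar per second. Electrostatically assisted binding could easily reach 10^6 or more. The rise would then largely report peptide supply, and the fall would report escape after repeated rebinding. Neither reference nor blank subtraction removes this, and a simple model can still fit such curves convincingly.

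Geometry adds another mismatch. Vesicles lie largely within the sensing depth of roughly 200 nm, whereas cells extend far beyond it. I would mainly see their sheltered undersides, while the unseen remainder absorbs peptide during injection and releases it afterwards. Matching the responses would therefore not match the transport burden.

I expect both sets of fitted constants to be dominated by transport and to underestimate the molecular rates. Cells may well look slower, but that will depend on loading, and even agreement would not demonstrate equal binding kinetics. I would vary flow rate and reduce coating density, remembering that local rebinding can persist, and include transport in the fit, accepting that it may yield only lower bounds. The sounder comparison is apparent affinity from injections long enough to plateau, which I expect to be broadly similar for cells and vesicles.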